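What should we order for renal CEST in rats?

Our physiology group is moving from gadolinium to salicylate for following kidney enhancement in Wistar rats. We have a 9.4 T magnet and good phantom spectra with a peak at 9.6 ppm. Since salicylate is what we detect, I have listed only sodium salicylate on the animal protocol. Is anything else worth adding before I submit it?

Add an equimolar aspirin DL-lysine arm. Injecting the molecule you detect does not guarantee the largest signal. Aspirin is silent at 9.6 ppm until hydrolyzed, but esterases do that in minutes, and it may reach tissue more readily. In mouse kidneys, it can give around triple the contrast. That figure has limited support and is not established for rats, so run a pilot before committing.

First agree on a tolerable rat dose with your veterinary staff, since the mouse dose of about 240 mg/kg aspirin is high. Make the solution fresh. Take a B0 map, an unsaturated image (M0) and baseline scans, then inject intravenously and alternate ±9.6 ppm for 60–70 minutes (6 µT, 3-second saturation, 10-second repetition time). Don't stop early, because mice take 30–40 minutes to peak and rats may differ.

From the saturated signal Mz, compute 1 − Mz(+9.6 ppm)/M0, remove the baseline mean and smooth both arms identically. Keep whichever compound enhances the kidneys more while leaving muscle nearly flat.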